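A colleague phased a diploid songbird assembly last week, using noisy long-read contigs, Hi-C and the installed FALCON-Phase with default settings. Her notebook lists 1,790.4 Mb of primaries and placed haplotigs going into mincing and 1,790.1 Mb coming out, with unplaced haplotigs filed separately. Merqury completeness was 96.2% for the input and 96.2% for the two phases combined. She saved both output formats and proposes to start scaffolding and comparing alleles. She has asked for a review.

Her run can go forward as it stands. The concern with FALCON-Phase is that placement may keep only the part of a haplotig that aligns to its primary. Where haplotypes differ structurally, ends carrying unique sequence are then thrown away during mincing, sometimes amounting to tens of megabases. The remedy in that case is to make placement report each haplotig's whole length.

Her notebook shows that this loss did not occur on any meaningful scale. Mincing returned all but 0.3 Mb of its input, and k-mer completeness was unchanged. Substantial trimming would have shortened the minced total and left more heterozygous read k-mers missing. Editing the script and repeating the run would gain her almost nothing.

She should scaffold and annotate the pseudohaplotypes as planned. For allele comparisons, she should align the unzip-style haplotigs to the phased primaries, since pseudohaplotypes share copied sequence wherever no haplotig exists. Any apparently absent gene needs the usual confirmation from read depth and reads crossing the breakpoints.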